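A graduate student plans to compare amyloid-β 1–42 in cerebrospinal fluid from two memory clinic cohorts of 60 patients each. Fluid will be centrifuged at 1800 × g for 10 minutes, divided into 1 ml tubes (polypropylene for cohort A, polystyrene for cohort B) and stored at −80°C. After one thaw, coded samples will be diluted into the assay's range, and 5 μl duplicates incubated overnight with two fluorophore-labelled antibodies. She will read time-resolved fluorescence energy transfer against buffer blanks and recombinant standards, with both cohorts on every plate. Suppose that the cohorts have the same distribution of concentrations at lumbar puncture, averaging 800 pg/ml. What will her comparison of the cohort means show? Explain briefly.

Energy transfer occurs when both antibodies bind the same peptide molecule, so the assay reports only the amyloid-β 1–42 still in the liquid taken from the storage tube. This peptide is hydrophobic and adsorbs readily to plastic, generally more to polystyrene than to polypropylene.

Could that loss be large enough to matter? Each tube holds only about 0.8 ng, and cerebrospinal fluid has relatively little other protein to block the walls. An extra loss of roughly 20–35% in polystyrene is plausible, depending on the tubes and handling. It would affect cohort B alone, and coding, shared plates and standards cannot correct a loss that happened in storage.

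Cohort B will therefore appear to have the lower mean, at roughly 520–640 pg/ml if cohort A reads near 800. With 60 patients each, this artefact will probably be statistically significant, and it could be mistaken for greater amyloid pathology. Because tube type and cohort cannot be separated in the analysis, she should use identical low-binding polypropylene tubes and fill volumes for everyone.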